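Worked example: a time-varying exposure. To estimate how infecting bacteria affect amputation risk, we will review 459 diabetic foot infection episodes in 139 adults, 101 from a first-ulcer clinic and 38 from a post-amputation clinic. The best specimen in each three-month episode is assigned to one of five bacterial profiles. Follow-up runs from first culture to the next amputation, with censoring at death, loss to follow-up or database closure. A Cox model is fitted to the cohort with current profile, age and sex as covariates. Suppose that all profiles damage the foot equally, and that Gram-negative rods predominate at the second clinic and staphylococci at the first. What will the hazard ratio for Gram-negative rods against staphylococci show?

Let's follow a patient from recruitment to the model and see what a bacterial label picks up along the way. Before we even take a specimen, the clinic tells us something. People who have already had an amputation tend to have worse arterial disease, neuropathy and foot mechanics, and are much more likely to have another than people with a first ulcer. Here they also supply a disproportionate share of the Gram-negative cultures. Adjusting for age and sex won't remove that difference, and updating the profile every episode only keeps the label current.

How much could it matter? As a rough illustration, suppose the post-amputation clinic has three times the hazard and contributes 70% of Gram-negative follow-up time but 10% of staphylococcal time. The average hazards, relative to first-ulcer patients, are then 2.4 and 1.2. We get a ratio of about two with no difference between the bacteria at all.

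Next we take the specimen and culture it. Prior antibiotics can suppress staphylococci, swabs can collect colonisers, and the best specimen may be bone in a severe infection but a swab in a mild one. Those steps could link profile to severity too. However, we have no stated difference in sampling practice, so that effect is uncertain and probably secondary to the clinic imbalance we know about.

We should therefore expect a hazard ratio above 1, making Gram-negative rods look more dangerous even though all profiles do equal damage. Its exact size and significance depend on the clinic risks and the number of amputations. We should stratify the Cox model by clinic, or adjust for previous amputation, and account for baseline vascular disease where it is recorded. The ratio should then move towards 1, though with a wide interval if few patients in each clinic carry the less common profile.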